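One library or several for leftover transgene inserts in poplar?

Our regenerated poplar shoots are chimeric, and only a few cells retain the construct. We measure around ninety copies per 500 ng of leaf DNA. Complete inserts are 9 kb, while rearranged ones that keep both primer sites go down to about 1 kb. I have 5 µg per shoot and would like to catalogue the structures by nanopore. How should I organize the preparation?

Keep all sizes together and divide the cycling into rounds. Separate size fractions look necessary if you raise an assumed efficiency ratio to the fortieth power, but that badly overpredicts short-product dominance when the reaction is regularly purified and restarted. Fractionation also wastes scarce inserts.

For each of six 500 ng aliquots, do six outer-primer cycles with LongAmp Taq and a 1.0× bead cleanup. Add UMIs and universal tails in two nested cycles, then clean at 0.9×.

Now give the whole product ten universal-primer cycles, with ten-minute extensions at 65°C. Purify with 1.0× beads, recover in 30 µl, and seed fresh mix with 10 µl. Continue until you have done four rounds. You should get library quantities, with several bands running up to 9 kb.

Build consensuses by UMI pair, drop chimeras, and merge similarly sized sequences above 99.5% identity.

Support for this comes from human DNA, so pilot one shoot and compare its lengths with limiting-dilution products. Only an actual shortage of long inserts would justify fractions.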